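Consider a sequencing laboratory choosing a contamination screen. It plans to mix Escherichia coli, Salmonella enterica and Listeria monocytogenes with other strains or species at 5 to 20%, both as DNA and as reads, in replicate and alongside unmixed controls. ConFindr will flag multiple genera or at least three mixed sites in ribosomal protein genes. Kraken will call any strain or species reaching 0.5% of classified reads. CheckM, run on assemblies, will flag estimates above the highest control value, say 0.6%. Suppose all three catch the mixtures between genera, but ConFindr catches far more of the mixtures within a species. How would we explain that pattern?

We would attribute the pattern to ConFindr's ability to see single-base differences between strains directly in the reads. Its ribosomal protein genes are normally single copy, so a second strain appears as mixed bases. Assembly usually collapses those differences into one consensus, leaving CheckM few duplicated markers to count. Kraken assigns shared sequence to the species or above, so few reads identify the second strain. Different genera supply distinct sequence that all three can recognise. Could our cutoffs have handicapped the other two tools? That is unlikely, since both are already low, and CheckM's sits at the edge of the control values. Lowering them would chiefly start flagging pure samples.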